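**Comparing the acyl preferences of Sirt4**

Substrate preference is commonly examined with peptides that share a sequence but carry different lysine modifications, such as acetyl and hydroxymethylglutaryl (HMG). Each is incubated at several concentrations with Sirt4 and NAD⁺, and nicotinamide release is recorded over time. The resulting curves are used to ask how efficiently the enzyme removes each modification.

The customary analysis subtracts a no-peptide blank and counts each nicotinamide as one deacylation, which inflates HMG removal about 2.5-fold. HMG peptide itself provokes unproductive NAD⁺ hydrolysis, so the blank misses it. Acetyl peptide reacts at about 1:1.

For each substrate, measure product by HPLC and calculate f = product / blank-corrected nicotinamide under matching conditions. Confirm that f holds across times and concentrations, then multiply kcat and kcat/KM by it before ranking. For HMG peptide, 0.4 is a sparsely supported placeholder until this measurement is made.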